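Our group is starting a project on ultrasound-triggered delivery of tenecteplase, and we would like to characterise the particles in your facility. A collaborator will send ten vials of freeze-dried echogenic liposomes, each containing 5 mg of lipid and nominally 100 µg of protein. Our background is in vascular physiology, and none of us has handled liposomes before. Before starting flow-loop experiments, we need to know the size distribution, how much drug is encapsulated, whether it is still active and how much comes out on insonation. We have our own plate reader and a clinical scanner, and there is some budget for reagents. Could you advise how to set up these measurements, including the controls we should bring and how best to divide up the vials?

I would use two vials for method development, three for independent full characterisations and one for ultrasound settings, leaving four for the loop. Bring free tenecteplase, matching empty liposomes and the inhibitor PAI-1. Unless your collaborator specifies otherwise, reconstitute each vial in 0.5 mL of air-saturated water, swirl gently and use within a few hours. Vortexing can destroy echogenicity.

Size by Coulter counter, adding dynamic light scattering for the submicron fraction, initially at 1:100 in filtered saline.

For loading, spin 100 µL at 16,000 g for 20 minutes and wash twice, retaining any floating particles. Assay the whole suspension, supernatants and particles with and without 0.5% Triton X-100. Washed particles also carry surface-bound drug, while activity unmasked by detergent can underestimate encapsulation because small substrates enter some preparations. Check yours with excess PAI-1, which stays outside: activity that survives it, but disappears with Triton plus PAI-1, is probably enclosed. Add this to any activity unmasked by lysis. Tenecteplase is relatively resistant to PAI-1, so first find a dose and incubation that fully inhibit free drug.

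Use about 1 mM S-2288, reading kinetically at 405 nm and 37 °C against 0.5–10 µg/mL standards with matched lipid and detergent. Compare activity with protein content by ELISA validated for tenecteplase, then confirm by clot lysis.

For release, insonate diluted triplicates in a thin-walled holder at 37 °C, starting with 60 seconds of colour Doppler at mechanical indices of 0.2, 0.6 and 1.2. Include sham exposures and insonated free drug. Separate immediately and express the supernatant gain over sham as a percentage of particle-associated drug. Keep imaging brief and at minimum output, since it can itself destroy the gas pockets.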